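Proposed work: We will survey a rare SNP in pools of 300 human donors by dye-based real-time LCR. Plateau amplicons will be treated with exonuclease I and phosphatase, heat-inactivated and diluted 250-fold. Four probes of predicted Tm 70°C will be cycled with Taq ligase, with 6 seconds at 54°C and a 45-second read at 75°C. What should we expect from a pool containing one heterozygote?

Review: Leftover PCR primers and nucleotides might trouble some readers, but the enzymatic cleanup deals with them. I am more interested in the reaction spending over seven times longer being measured than being deliberately ligated. Given long enough, an enzyme can do appreciable work under poor conditions, especially where its errors go on to reproduce.

Here, probes fleetingly attached to wild-type DNA or one another will probably be joined, advancing the background. A lone heterozygote, at 0.17%, may well look negative, so the survey would undercount carriers.

The read appears to act as a further ligation step despite lying 5°C above the predicted Tms. An excess of ten seconds can degrade detection and quantification about threefold, and four long probes add to the problem. Cut the hold to the instrument's reliable minimum, trying 15–30 seconds, and shorten one probe on each strand to 65–67°C. Then use standards and about 25 wild-type samples to establish whether detection reaches below 0.17%.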